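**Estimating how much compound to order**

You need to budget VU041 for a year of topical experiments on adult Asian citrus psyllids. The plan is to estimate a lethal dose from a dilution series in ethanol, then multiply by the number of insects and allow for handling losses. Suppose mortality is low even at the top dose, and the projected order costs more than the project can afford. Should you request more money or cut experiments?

**Likely fault:** The budget rests on potency measured without surfactant. Adding 0.01% Tween-80 lowers the topical dose of VU041 needed in these insects more than tenfold. Buying extra may not even solve the problem, because much larger doses in plain solvent can also fail.

**Fix:** Measure the curve again with Tween-80 in every tube.

1. Dilute 100 µL of Tween-80 to 10 mL with absolute ethanol, then another hundredfold with ethanol.
2. Use this vehicle to prepare 1.5 mg/mL VU041 and four serial threefold dilutions.
3. Deliver 200 nL to each chilled adult's abdomen, with three cohorts of ten per dose. Treat controls with the complete vehicle, expecting mortality below 10%.
4. Count deaths after 24 hours. Correct them as (T − C)/(1 − C), where T and C are the treated and control fractions dead, and refit.

**Decision:** Set the first estimate aside. Calculate the order from the new curve, and specify that same vehicle for all the experiments it will supply.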